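# Repeated EdU injections in pregnant mice can cost the litter at birth

Labeling embryos by repeatedly injecting their mother can cost nearly the whole litter around birth. In ICR mice given intraperitoneal EdU, a marker of DNA synthesis, six injections four hours apart from embryonic day 10.5 (E10.5) to E11.5 let somewhat more than half of the pups reach adulthood. With frequent injections from E11.5 to E12.5, probably on that same schedule, almost all are stillborn or abandoned.

Because each pulse marks only cells copying their DNA within a few hours, the usual approach is to inject often enough that none are missed, and to reuse a successful schedule on the next embryonic day. If you need adults, this can leave you with almost nothing to analyze, and you may not find out until delivery, about a week later.

The likely reason is the cumulative burden of EdU or handling, which appears to be less well tolerated on the later day, although differences between batches of dams or their care could also explain the losses. Giving fewer injections at the same dose reduces both drug exposure and handling.

For E11.5–E12.5, a workable schedule is four injections of 15 mg/kg each, six hours apart, counting noon on the day the mating plug is found as E0.5. It yields pups that reach adulthood, though the survival rate isn't established. It also labels several times more neurons in the subplate, an early-born cortical layer, than a single pulse at E12.5, but do not assume that it catches every cell. For E10.5–E11.5, six injections of 15 mg/kg each, four hours apart, are workable if you allow for losing roughly two pups in five. To cover both days, use separate dams for each.

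Tolerance in other strains, at other stages or doses, or with other thymidine analogs isn't established. In those cases, before committing a cohort, randomize a few concurrent dams to your planned schedule or no injections, with six-hour spacing as a starting point to adjust. Compare pups weaned per pregnant dam.

If you collect embryos soon after labeling, delivery and nursing do not constrain the schedule, though whether frequent injections harm embryos before birth isn't established. If you need live pups or adults, plan each day's schedule around survival, and for E11.5–E12.5 start with four injections six hours apart.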